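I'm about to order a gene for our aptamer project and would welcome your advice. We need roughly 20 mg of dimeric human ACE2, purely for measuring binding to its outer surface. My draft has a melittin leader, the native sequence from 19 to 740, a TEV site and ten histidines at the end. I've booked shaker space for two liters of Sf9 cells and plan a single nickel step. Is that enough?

Put T371W into the gene before you order it. Native ACE2 is a zinc carboxypeptidase capable of clipping off those terminal histidines as the culture runs, so your draft would secrete well and then largely miss the column. The mutation obstructs the substrate cavity while preserving the outer surface you need.

Harvest around 96 hours and purify as planned. At roughly 10 mg/L, two liters is borderline, so book a third. Skip EDTA, because guarding the tag by chelation would bring you down to a milligram per liter or less.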